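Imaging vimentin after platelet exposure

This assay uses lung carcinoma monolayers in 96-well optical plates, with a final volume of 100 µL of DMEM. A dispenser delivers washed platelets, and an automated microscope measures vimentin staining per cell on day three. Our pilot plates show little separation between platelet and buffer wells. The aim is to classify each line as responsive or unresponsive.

1. Run an EGTA series before classifying any line. DMEM supplies about 1.8 mM calcium, which can dampen induction, probably because platelets activate before settling. Longer camera exposures cannot recover that loss.

2. Immediately ahead of dispensing, add 0, 5, 7.5, 10, 12.5 or 17.5 µL of neutralized 20 mM EGTA, keeping final volumes at 100 µL. This spans 0 to 3.5 mM. Close spacing matters because about 2 mM can help, while anything over 3 mM risks losing nearly all induction.

3. Pair each concentration with platelets (2 × 10⁷/mL), buffer or TGF-β (20 ng/mL) to expose direct effects of chelation.

4. Feed with 200 µL of medium at 24 hours and fix on day three, allowing protein to accumulate.

5. Use the dose with the brightest platelet-induced staining and unaffected controls and cell counts. The approach has had little validation, so require an improvement over zero EGTA.

6. Recalibrate for every new medium, since calcium content varies. Interpret junction stains cautiously, because junctions need calcium.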